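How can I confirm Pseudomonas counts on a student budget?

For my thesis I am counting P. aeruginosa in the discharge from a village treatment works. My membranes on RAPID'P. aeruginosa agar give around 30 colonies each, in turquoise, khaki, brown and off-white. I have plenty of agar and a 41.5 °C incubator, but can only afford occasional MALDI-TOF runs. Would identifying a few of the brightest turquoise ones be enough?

No, those are among your least promising colonies. From effluent, plain blue or green usually means another species, and the bulk of your P. aeruginosa will be among the khaki and brown ones.

Let your spare agar do the routine confirmation. Divide fresh RAPID'P. aeruginosa plates into eight sectors and streak one colony into each, taking everything blue, green, brown or in between. After 21 ± 3 hours at 41.5 °C, score a sector positive if it has grown in one of those colours. Your count per 100 mL is positive sectors × 100 / mL filtered.

Using the same medium twice sounds redundant, but so far these bacteria have only grown on top of a filter. Direct contact eliminates around a quarter of the picks, nearly all of them unwanted species. Real P. aeruginosa rarely fail, and should make up about nine tenths of what remains.

This has not been widely validated, so spend your MALDI-TOF money on every colony from a few membranes. Keep parallel streaks on non-selective agar so you can identify the failures too.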